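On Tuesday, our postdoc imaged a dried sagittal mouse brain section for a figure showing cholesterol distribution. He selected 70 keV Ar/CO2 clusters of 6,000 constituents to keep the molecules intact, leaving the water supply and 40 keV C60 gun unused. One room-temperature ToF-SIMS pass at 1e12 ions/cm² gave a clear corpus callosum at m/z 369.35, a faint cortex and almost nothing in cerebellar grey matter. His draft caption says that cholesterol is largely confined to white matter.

The caption should wait. White matter is richer in cholesterol, but grey matter contains plenty, and his beam can nearly miss it. His clusters carry only about 0.3 eV/u, close to the roughly 0.2 eV/u below which yields fall, and they lack water's boost to ionisation. Keeping molecules intact did not ensure enough ions. Even the more destructive 40 keV C60 should produce a stronger m/z 369 image, possibly because it sputters more material.

He should first repeat the image on an adjacent section with 70 keV water clusters of about 20,000 molecules. C60 is a less dependable remedy, since some labs also lose grey matter with it.

To settle the choice on his instrument, he should give fresh spare tissue an equal dose from each beam and calculate yield as counts divided by the product of dose and area. About five cortical and five callosal areas per beam will do. Once grey matter is visible, he should compare the callosum-to-cortex ratio with independent concentration measurements, and then rewrite the caption.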